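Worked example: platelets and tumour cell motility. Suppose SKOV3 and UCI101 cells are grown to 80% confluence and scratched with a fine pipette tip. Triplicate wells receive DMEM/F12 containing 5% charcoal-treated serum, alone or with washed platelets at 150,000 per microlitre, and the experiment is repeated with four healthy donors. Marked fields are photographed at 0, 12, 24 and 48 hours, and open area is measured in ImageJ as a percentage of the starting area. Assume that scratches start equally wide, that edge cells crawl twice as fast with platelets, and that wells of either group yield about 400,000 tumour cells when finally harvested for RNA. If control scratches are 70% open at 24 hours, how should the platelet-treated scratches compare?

Control cells have covered 30% of the scratch in 24 hours. Since the scratches start equally wide, edges moving twice as fast should cover about 60%, leaving about 40% open.

A scratch can fill by cell division as well as by crawling, however, and platelets release growth factors. Could extra proliferation be closing the treated scratches further? These cells can divide within the span of the assay, and charcoal-treated serum does not stop them. For division to distort the comparison, though, the platelet wells would need to gain appreciably more cells than the controls. Both groups start at the same confluence and finish with about 400,000 tumour cells per well. The platelets are spread over the whole monolayer, so a growth effect large enough to rival a doubling of crawling speed should be evident in those totals. Whatever division contributes to closure is therefore about the same in both groups, and there is no reason to revise the estimate.

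If the edges advance at a roughly steady rate, the rest of the time course follows. At 12 hours, controls should be about 85% open and treated scratches about 70% open. The treated edges should meet at around 40 hours, so at 48 hours those scratches should be closed while the controls remain about 40% open. The 24-hour photographs give the clearest measure of relative speed, because the difference is large and both groups still have room to move.

The straightforward reading holds. At 24 hours, the platelet-treated scratches should be roughly 40% open against 70% for the controls, and the difference reflects faster migration.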